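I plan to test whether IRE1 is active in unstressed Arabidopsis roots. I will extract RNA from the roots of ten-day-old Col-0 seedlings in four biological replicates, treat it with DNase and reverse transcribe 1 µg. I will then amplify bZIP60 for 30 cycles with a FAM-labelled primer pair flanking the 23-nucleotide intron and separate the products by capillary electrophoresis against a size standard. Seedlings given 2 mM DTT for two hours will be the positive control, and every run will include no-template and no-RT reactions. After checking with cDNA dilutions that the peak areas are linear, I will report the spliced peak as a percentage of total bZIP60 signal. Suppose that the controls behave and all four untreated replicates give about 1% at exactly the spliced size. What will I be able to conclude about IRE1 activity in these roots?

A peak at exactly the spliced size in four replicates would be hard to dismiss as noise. But a systematic error would repeat just as well, so what would this assay show if nothing had been spliced? Your blanks cannot tell you, because neither contains amplifiable unspliced template. The DTT sample shows only that real splicing is detectable.

That gap matters because IRE1 cuts bZIP60 in a pair of similar hairpins, and your enzymes must copy through that folded region. If the polymerase or reverse transcriptase occasionally skips across it, unspliced template could yield a product of the spliced size. One such product in a hundred would explain your whole signal. It could recur in every replicate, dilute linearly and leave both blanks clean.

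As planned, you could report about 1% spliced-size product, but you could not conclude that IRE1 is active. Run replicates of ire1a ire1b double mutant root cDNA alongside, with similar bZIP60 input and identical cycling, to measure what unspliced template gives by itself. Claim basal activity only if Col-0 clearly exceeds that background. Otherwise, report no splicing detected above background, which leaves lower activity possible.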